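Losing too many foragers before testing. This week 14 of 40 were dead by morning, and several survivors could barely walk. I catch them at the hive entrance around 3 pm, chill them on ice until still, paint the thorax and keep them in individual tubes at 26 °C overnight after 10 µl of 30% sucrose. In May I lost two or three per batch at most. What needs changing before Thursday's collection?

My best bet is overnight starvation. Ten microlitres of 30% sucrose supplies only about 3 mg of sugar, far too little for an active honey bee in a tube at 26 °C until morning. The May bees may simply have arrived with fuller crops.

For Thursday, I would make these changes, in order of importance:

- Feed to satiation with 50% sucrose once they recover, and again in the evening. Expect them to take roughly 30 to 50 µl when hungry. If they are loose in the tubes, leave a small feeder they cannot fall into, then remove it two to three hours before testing.
- Keep chilling brief. Cool a few at a time in dry vials and remove each bee as soon as she stops moving, usually within three to five minutes. Prolonged cold and meltwater both impair recovery.
- Keep the ventilated tubes dark at about 60 to 70% humidity, since incubators can be very drying. Add a tray of water and log the overnight temperature beside the bees.
- Use a tiny paint dot, clear of the neck, wing bases and sides of the thorax. If the paint has changed since May, go back to the old one.

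The quickest check is to offer 50% sucrose to any weak survivors. If they are walking normally within about half an hour, starvation is very likely, though I would still leave them out of testing.

If you can manage a trial night before Thursday, compare about 15 bees on the old routine, 15 with extra food and 15 with extra food but no chilling or paint. Good survival in both fed groups points to food, while improvement only in the last points to handling.

If all three do badly, try another colony and have the hive checked for low stores, varroa and recent spray exposure. You can also collect in the morning and test three hours after feeding. Catch about 50 on Thursday to cover losses and bees too full to respond.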